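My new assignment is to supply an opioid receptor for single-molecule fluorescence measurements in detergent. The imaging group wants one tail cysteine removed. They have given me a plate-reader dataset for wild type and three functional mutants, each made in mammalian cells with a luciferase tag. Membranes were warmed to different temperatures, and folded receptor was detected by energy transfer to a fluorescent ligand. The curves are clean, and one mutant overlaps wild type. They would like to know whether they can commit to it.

What I need to predict is survival in a micelle, and every well on that plate contained receptor in a bilayer. However precise the optical readout is, it cannot bridge that gap. The overlapping mutant might have lost a palmitoylation site, which can go unnoticed in membranes and still leave the purified protein fragile. A mutant with a worse curve might be nearly as durable as wild type once purified. I therefore cannot drop any of them yet.

My first and most important job is to make small preparations of all four proteins in the imaging detergent, holding ligand and cholesteryl hemisuccinate concentrations constant. At about 20 ng per G protein activation reaction, I will not need much.

Next I will warm them, beginning around 40–42 °C and adjusting until wild type shows a clear decline. Aliquots will go onto ice at intervals. For each protein I will subtract background and plot A(t)/A(0), the fraction of starting activity left. I will cross-check with a 1 °C per minute ramp and choose from these data, even if they invert the plate-reader order.

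Then I want direct evidence of where the palmitate sits, which neither the curves nor the sequence can supply. I will submit wild type and mutants for tandem mass spectrometry after trypsin or chymotrypsin digestion, requesting a search for 238.23 Da added to cysteine. I must ask them to skip reduction and alkylation, or the thioester may be lost. Even then, no signal would not mean no palmitate. Any mapped cysteine stays.

The N-terminal glycosylation stays as well. I can test its value by treating wild type and the acylation mutant with PNGase F alongside mock digests.

Last, I will confirm that the chosen protein remains active for a full imaging session at the microscope's temperature. With evidence from just one receptor, I cannot say how likely a reversal is, so I will ask the group to wait for the purified comparison.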